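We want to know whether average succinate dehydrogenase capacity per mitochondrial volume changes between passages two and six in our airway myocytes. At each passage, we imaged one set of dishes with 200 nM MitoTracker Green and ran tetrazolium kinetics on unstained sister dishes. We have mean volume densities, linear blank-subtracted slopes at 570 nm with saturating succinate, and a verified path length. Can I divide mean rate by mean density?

Yes, go ahead. MitoTracker Green can lower succinate dehydrogenase activity when the assayed cells have themselves been loaded with it. Your rates came from unstained dishes, so they need no adjustment or repeat.

Divide each slope, in optical density per minute, by 26,478 M⁻¹ cm⁻¹ and by the path length in centimetres. Then divide each passage's mean rate by its mean volume density, carrying through the uncertainty in both. Compare the passages across independent cultures, and report the ratios as population estimates of capacity under assay conditions.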